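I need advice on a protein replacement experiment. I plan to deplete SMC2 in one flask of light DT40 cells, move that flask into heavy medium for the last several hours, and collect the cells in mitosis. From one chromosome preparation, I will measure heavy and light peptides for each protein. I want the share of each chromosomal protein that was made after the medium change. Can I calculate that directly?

You can. Misleading histone ratios arise when SMC2-depleted and control DT40 cultures are pooled before chromosome isolation, and that comparison needs separate preparations combined at equal DNA. Your two labels come from one flask and sit on the same chromosomes, so any chromosome lost takes its old and new protein with it.

Unequal heavy and light histone signals are part of your answer, and should not be scaled away. Do the single isolation, and calculate heavy / (heavy + light) for each protein as its newly labeled share.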